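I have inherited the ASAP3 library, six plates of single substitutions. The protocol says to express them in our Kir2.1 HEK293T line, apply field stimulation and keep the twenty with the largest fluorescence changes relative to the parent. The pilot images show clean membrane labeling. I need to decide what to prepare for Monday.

I need a different host first. Kir2.1 roughly halves ASAP3's response and shifts its midpoint positive, even under clamp. Single substitutions change that loss, so I could be selecting for Kir2.1 resistance. Dividing by the parent won't cancel it, and retesting winners won't rescue discarded variants. I'll try chicken Kir2.2, titrating its DNA against resting potential. I'll clamp the parent and several mutants with and without it, taking ΔF = F(−120 mV) − F(+80 mV) after normalizing to −120 mV. If ΔF, midpoints and rankings barely change, I'll start screening.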